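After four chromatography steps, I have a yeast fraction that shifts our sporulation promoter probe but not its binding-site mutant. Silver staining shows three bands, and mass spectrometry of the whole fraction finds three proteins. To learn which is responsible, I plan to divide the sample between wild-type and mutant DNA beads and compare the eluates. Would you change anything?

Go ahead with your single parallel pull-down. It runs into trouble when a complex mixture supplies so many nonspecific binders that the factor cannot stand out. That is when it helps to preclear each half on one bead type and move its supernatant to the other. Your fraction contains just three proteins, so there is no such crowd to remove. Match the DNA loading and washes, then compare each band's intensity between eluates, allowing for traces on mutant beads. Confirm the enriched proteins by gel shift, separately and together.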